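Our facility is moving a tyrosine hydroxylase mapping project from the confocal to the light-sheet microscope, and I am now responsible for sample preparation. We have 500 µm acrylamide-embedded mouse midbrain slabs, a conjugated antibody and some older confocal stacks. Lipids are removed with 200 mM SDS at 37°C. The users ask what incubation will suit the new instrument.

Light-sheet imaging tempts me to clear longer for transparency, but different optics cannot restore binding sites. Antibody reach is generally greatest after one to two days and shrinks by day three, probably as epitopes deteriorate. Experience elsewhere is mixed, so I will test all three durations on anatomically matched slabs, stained for 20 hours and imaged alike. I will plot mean intensity inside the cell mask minus that outside against distance from the surface. The duration with the deepest half-maximum point wins, provided its cells remain bright.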